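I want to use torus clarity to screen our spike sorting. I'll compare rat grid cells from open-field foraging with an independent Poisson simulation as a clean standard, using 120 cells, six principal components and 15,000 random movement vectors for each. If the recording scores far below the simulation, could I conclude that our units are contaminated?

Unequal population size is the usual objection, but you have 120 cells on each side.

I would look instead at the identical treatment of a sample and a standard with different origins. Each may perform best under different conditions, so matching them can handicap one. Stem-cell-derived lung cells, for instance, lose identity markers when given the supporting fibroblasts that primary cells need, and so seem a poorer match than they are.

Your random draw handicaps the recording. You could get that gap with excellent sorting and throw away good units, so no, the conclusion wouldn't follow.

Recorded grid cells show their torus in the most active vectors and largely lose it in random ones, whereas plain Poisson cells do the reverse. Shared oscillations in the recording are probably responsible. Build your screen around both rules, applying each to both datasets with 15,000 vectors per subset. Add a control simulation in which one rhythm, taken from your spike spectra, modulates every cell. It should favour high-activity selection as a recording does. Report every dataset under both rules before blaming the sorter.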